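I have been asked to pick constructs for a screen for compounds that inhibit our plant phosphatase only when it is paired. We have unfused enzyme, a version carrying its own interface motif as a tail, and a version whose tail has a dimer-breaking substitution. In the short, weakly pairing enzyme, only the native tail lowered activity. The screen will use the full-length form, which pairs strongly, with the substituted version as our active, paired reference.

My reference could be dead before I add any compound. That substitution breaks dimers by damaging both partners, but a mutant tail meets an intact site at high local concentration. I cannot count on stronger pairing to evict it, since the full-length enzyme may also grip the tail harder. I will scramble the motif, keeping its composition and linker while moving the contact residues out of register. Evidence here comes from one protein, so before screening I will check, at equal concentrations in screening buffer, that the full-length scramble matches unfused enzyme and the native tail inhibits.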